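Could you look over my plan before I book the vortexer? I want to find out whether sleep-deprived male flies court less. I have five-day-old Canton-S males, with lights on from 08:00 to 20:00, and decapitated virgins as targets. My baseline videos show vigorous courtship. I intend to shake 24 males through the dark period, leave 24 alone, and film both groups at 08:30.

Keep shaking until noon. Dark-period deprivation alone leaves morning courtship nearly normal, so you could miss the effect. Midnight to noon reduces it, while 16 hours impairs it severely.

Run 20:00 to noon at 15 seconds per minute. Add a group shaken from 04:00 to noon at 30 seconds per minute. Both receive four hours of actual shaking and finish together. Film them alongside undisturbed males at 12:30 for ten minutes. If the shorter-window males court much more than the 16-hour males, that implicates prolonged sleep loss over mechanical stress.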